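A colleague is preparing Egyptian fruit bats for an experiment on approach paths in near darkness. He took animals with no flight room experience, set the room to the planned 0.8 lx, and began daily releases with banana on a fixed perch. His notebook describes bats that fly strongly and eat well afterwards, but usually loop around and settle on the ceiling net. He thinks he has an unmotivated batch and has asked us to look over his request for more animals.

Review: The request should wait until he has changed the lighting. Matching training to test conditions is usually sensible, but naive bats of this species may not learn a perch's position in light that is adequate once they know it. They probably acquire the layout through vision, which has a longer range than their sonar. New bats would face the same obstacle, and he should expect few or none to qualify within about 100 trials each.

We recommend restarting the present animals at about 28 lx. He should secure the perch where it will stay, mark the spot exactly, and distribute banana that the bats cannot reach to control for odour. Once they have found the reward in free flight, he should release them from a variety of places under the same light, resting them for three minutes after landings, until each scores 80% on two successive days.

The room can then return to 0.8 lx with its layout intact. Each bat must meet that standard again, in its own time, before entering the experiment. Recovery may be slower in bats with little lit experience. Further lit practice or a gradual fade would be reasonable for stragglers, although neither is validated.

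Landings after repeated passes should count, with direct landings logged separately. Trained bats circle more in dim light and still miss about one trial in five.

Because he is studying approach paths, he should also check how much they reflect memory. A shift of only 15 cm can reduce dim-light success to about half. He can displace the perch on a single mid-session trial per day, at most, and look for flight or clicks directed at its former place.

Support for this advice is modest, and longer dim training or stepwise shaping might eventually work. His own bats' progress under the lights will be a useful check. His report should claim neither that they learned without vision nor that 0.8 lx prevented them from seeing.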